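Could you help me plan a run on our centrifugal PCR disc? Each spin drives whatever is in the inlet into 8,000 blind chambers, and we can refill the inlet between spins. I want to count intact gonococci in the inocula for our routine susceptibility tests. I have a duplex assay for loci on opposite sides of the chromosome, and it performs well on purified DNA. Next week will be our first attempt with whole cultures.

Spin the bacteria into the chambers in culture medium alone, before adding any PCR mix. The single-tube setup that suits purified DNA can lyse gonococci, sending one cell's fragments to different chambers. Rushing to the rotor still leaves them exposed. Once a cell is confined, both loci stay together even if it dissolves.

1. Use dye to confirm that a small first load spreads evenly and that a second does not flush it out. If this fails, change devices or validate premixing with a hold-time series.
2. Dilute the inoculum in fresh Graver-Wade medium and spin in roughly 800 cells, filling about a quarter of each chamber.
3. Spin in cell-free mix, concentrated to end near 1x.
4. Follow immediately with oil, heat for 10 minutes at 95°C, and cycle.
5. Obtain cells per chamber from ln[q0/(qA × qB)], using the fractions negative for both loci, for A and for B, respectively. Divide by the suspension volume per chamber and correct for dilution.

Validate against plate counts over several dilutions. Include a promptly loaded premix too, because how much you gain over that is unproven.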